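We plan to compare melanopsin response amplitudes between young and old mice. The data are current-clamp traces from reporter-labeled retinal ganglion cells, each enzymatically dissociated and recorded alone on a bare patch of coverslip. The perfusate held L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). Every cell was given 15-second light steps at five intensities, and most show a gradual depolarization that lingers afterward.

In intact retina, this mixture can spare some cone-driven OFF input. Findings vary among laboratories, and the check there is to record voltage before and after adding the GluK1 blocker ACET (1 μM). Dissociated cells have no bipolar synapses, so that check is unnecessary here and we will read their responses as intrinsic.

Amplitude will be the lower voltage envelope during the last five seconds of light minus baseline. We will average cells within each mouse and compare intensity-response curves between ages, treating animals as the replicates.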